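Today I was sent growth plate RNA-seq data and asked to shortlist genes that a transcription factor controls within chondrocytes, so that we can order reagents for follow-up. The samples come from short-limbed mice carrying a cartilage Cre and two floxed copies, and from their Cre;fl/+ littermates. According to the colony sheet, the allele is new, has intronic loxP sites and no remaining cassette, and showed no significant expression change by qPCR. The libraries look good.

My shortlist would assume that these differences start in cartilage. Yet a floxed allele with all those credentials can be close to null on its own, and nobody has measured protein. I could be ranking responses to a hormonal or kidney problem. No statistical adjustment will help, because local knockout and body-wide homozygosity coincide in every sample.

Before we order anything, I need protein staining and bone lengths from fl/fl animals without Cre. Existing evidence would do if tissue, age and strain matched. Otherwise, I will request a Cre-free fl/+ intercross, compare homozygote recovery with one quarter, and ask for embryos if it is low. We will compare fl/+ and fl/fl, each with and without Cre, at one age. We will also stain adjacent early sections for RNA and protein, verify specificity against paralogs, and check other organs for null phenotypes.

If those homozygotes are normal, I can proceed for the reporter-confirmed lineage. If they are partly affected, I need all four groups sequenced to isolate what deletion adds. If they match the mutants, my list describes a constitutive hypomorph, and calling it cartilage-intrinsic must await local rescue or a cleaner allele.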